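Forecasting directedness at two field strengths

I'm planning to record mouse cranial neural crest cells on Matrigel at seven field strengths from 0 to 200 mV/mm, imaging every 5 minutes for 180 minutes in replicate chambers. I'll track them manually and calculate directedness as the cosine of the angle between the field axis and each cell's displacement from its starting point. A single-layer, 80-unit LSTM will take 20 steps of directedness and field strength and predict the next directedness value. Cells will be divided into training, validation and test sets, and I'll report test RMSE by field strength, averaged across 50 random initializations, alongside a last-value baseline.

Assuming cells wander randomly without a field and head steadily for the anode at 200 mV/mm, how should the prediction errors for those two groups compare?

Because directedness is measured from the starting point, its change between frames depends on how large the new step is relative to the displacement already accumulated. Your predictions begin after 20 steps. By then, a steadily migrating cell is many step lengths from its origin, so another step barely turns its displacement vector. That vector also lies near the field axis, where the cosine is almost flat, so directedness stays close to −1 if the field points towards the cathode.

A random walker is only roughly four to six step lengths from its origin over the same period. One step can turn its displacement by roughly 0.2 radians, and much more if it has wandered back near the start. It also often lies at angles where the cosine changes steeply. Its directedness averages zero across cells, but individual values shift unpredictably.

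Could memorized noise make these wandering tracks look deceptively predictable? That would lower training error, but you are scoring separate cells, whose random steps the network has never seen. Any overfitting would tend to raise the test error you report.

Test RMSE should therefore be clearly lower at 200 mV/mm than at 0 mV/mm. The last-value baseline should show the same ordering, because the strong field makes the series inherently easier to forecast. The LSTM's margin over that baseline at each field strength will show how much it adds.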